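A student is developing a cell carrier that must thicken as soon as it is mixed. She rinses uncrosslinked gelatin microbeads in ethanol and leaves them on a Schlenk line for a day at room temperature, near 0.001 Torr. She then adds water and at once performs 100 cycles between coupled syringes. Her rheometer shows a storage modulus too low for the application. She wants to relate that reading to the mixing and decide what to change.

Stiffness comes from shearing hydrated surfaces together. As a rough model, let hydration take time h, and let mixing run at frequency f for time t. Then

useful cycles ≈ f × max(0, t − h).

Counting every stroke assumes h is zero. High vacuum lengthens h even without heating, so many of her strokes probably arrive before the beads can bond.

She can shorten h by air-drying the next batch for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. For the existing powder, she should let hydration finish first, allowing 60 minutes in water before pumping.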